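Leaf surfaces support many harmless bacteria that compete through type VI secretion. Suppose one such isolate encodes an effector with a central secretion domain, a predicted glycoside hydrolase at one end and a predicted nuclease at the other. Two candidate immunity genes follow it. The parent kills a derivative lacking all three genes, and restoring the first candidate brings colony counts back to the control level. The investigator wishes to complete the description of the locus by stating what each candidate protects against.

These counts cannot show that the second gene is unnecessary. A delivered, functional domain may spare the producer's species even when immunity is deleted. Both the domain and its partner then go unnoticed, and neither secretion checks nor catalytic mutants reveal them. Unless kin resolve both pairs, map them in a susceptible second species too.

1. Express each domain in the proposed prey, such as laboratory E. coli, directing the cell-wall enzyme to the periplasm. Use the secretion domain alone as a control. Toxicity shows susceptibility, though not delivery.

2. Find the attacker's other effectors, ideally by comparing wild-type and secretion-deficient secretomes. Foreign prey lack immunity to them, so their killing would obscure yours.

3. Delete these and the studied effector, keeping immunity and structural genes. Confirm that the attacker secretes Hcp but kills no more than a secretion-deficient mutant. Leftover killing suggests an overlooked effector. If deletions impair secretion, use catalytic inactivation.

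4. Supply empty vector, full effector or either truncation retaining the entire secretion domain. Include a secretion-deficient control. Verify secretion of each protein and restored killing by the full effector.

5. Prepare both foreign prey and locus-deleted kin with empty vector, either candidate or both.

6. Mix four attackers per prey cell and incubate on agar for four hours, adjusting until full effector and empty vector clearly differ. Compare log-transformed prey counts within each species.

Assign a pair when one gene, but not the other, blocks a truncation. Prey susceptible to both domains should need both genes against the full effector. A truncation that kills only foreign prey has prey-dependent activity, while one that kills neither needs testing in other species or conditions. Direct evidence for this hidden resistance comes from one effector, its frequency is unknown, and E. coli will not always be suitable.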